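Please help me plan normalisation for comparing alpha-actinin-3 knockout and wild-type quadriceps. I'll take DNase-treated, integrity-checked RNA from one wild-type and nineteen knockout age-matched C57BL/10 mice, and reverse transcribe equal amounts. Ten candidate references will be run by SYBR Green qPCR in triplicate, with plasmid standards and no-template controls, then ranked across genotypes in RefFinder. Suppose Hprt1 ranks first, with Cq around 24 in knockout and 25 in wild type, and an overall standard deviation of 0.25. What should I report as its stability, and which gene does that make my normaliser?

At face value, first place in RefFinder and a standard deviation of 0.25 cycles make Hprt1 an excellent normaliser. But a reference for this experiment must be unchanged between genotypes, and with nineteen of twenty mice in one group, the pooled figure mostly rewards stability among knockouts.

The imbalance matters a great deal here. Nineteen values at 24 and one at 25 give a standard deviation of about 0.22 on their own. The single wild type therefore accounts for roughly 80% of your variance, leaving a scatter of only about 0.11 cycles among knockouts. The same gap with ten mice per group would give a standard deviation a little over 0.5, and Hprt1 could well lose first place. RefFinder does not protect you, because it ranks the pooled samples without genotype labels.

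With equal RNA input and near-perfect efficiency, one cycle means about twice as much Hprt1 in the knockouts. If that is real, normalising to it would make an unchanged target look halved and hide a true doubling. With one wild type, you cannot tell whether the gap reflects genotype, an unusual animal or a poor reverse transcription. Seeing whether the other nine candidates shift by the same cycle would help identify a sample-wide effect, but technical triplicates cannot replace more mice.

Report the 0.25 only as a pooled value, with the group sizes and the one-cycle difference beside it. Then add wild types, aiming for at least six to eight, and rerank using balanced groups and a method that accepts group labels, such as standalone NormFinder. Use the geometric mean of two or three genes with low scatter and negligible genotype differences.

As it stands, Hprt1 is stable within knockouts, but these data establish no normaliser for comparing them with wild type.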